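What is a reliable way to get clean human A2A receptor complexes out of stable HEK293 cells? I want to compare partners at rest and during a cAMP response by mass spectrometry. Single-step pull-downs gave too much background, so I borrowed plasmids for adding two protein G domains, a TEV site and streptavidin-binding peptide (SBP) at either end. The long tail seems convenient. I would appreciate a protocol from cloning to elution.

The choice of plasmid matters most, and you want the N-terminal one. A long tail does not guarantee room for a tag. It lies on the face that Gs and regulatory proteins use, and with this cassette there, you should expect to need about twenty times as much agonist for half-maximal cAMP production. Antagonist affinity stays normal, making the fault easy to overlook. With the cassette at its short N-terminus, which has no signal peptide, A2A binds ligand and raises cAMP like wild type.

1. Clone the promoter, Kozak sequence, start codon, two protein G domains, TEV site, SBP and whole receptor through its native stop. TEV will then leave SBP available for the second capture. An N-terminal FLAG and twin Strep tag of about 5 kDa also preserves function, though it needs different resins.
2. Pick about three stable clones and make untagged controls. Measure Kd and Bmax with antagonist saturation curves. Compare lines of similar Bmax so that surplus receptor cannot cover for weak signalling.
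3. Measure cAMP over a full CGS21680 dilution series, because the top dose alone cannot reveal potency. Continue when EC50(tagged)/EC50(untagged) is near one, judged against your clones' variability, and the maximum is comparable.
4. Dissolve membranes in 0.1–0.5% dodecyl maltoside at 4:1 to 8:1 detergent to protein by mass. Spin out debris and dilute to 0.1–0.2%.
5. Load onto IgG, release with TEV, collect on streptavidin and elute with biotin. Take untransfected cells through everything too.
6. Determine how much receptor is on the cell surface. Part of your preparation will be immature receptor carrying endoplasmic reticulum chaperones.

This advice rests on one receptor in one cell type. For an untested receptor, compare both placements, and redesign if its N-terminus is cleaved or binds ligand.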